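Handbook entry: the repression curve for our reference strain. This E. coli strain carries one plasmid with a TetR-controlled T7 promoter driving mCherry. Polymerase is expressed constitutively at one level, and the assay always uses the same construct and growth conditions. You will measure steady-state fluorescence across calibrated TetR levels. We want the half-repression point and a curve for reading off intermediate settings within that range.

A hasty fit that pins the bottom of the curve to blank cells can misplace the midpoint. The usual Hill fit with a free lower plateau avoids this and is sufficient here.

Repressed T7 promoters retain output that grows with drive, the polymerase level divided by the core's activation constant. Predicting other cores therefore needs a leak term proportional to drive. This assay has one core and one polymerase level, so that term is a constant and gives the same curve as a fitted floor.

1. Measure fluorescence across the TetR range, including zero, to define both ends of the curve.
2. Confirm that TetR still rises along the lower plateau, because inducer saturation can flatten the response.
3. Fit G = F + A/[1 + (R/K)^n], where G is fluorescence and R is TetR level. Leave floor F, span A, midpoint K and steepness n free, so that F absorbs both background and leak.
4. Record the construct and conditions, since the parameters describe those alone.

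Report K and interpolate from this ordinary fit.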